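A chemist would naturally assume that two equally crystalline cellulose powders need the same time in acid before their sugars are measured. Yet a coarse, clumped grade can remain partly undissolved and give too little glucose, probably because acid works into it slowly.

A pharmacologist might just as readily call bacteria drug-tolerant when they survive treatment inside an implanted tube. But the tube becomes stoppered with host tissue, which probably keeps the antibiotic away. Both would be attributing to the target a result that may belong to the route leading to it.

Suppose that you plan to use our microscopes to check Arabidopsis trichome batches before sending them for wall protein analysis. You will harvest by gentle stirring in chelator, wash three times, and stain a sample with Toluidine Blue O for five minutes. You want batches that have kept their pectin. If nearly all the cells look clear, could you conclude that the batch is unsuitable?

Your dye has a route to travel too. An undamaged trichome wall probably slows it, much as the clumps seem to slow acid and the stopper a drug. The check would understate pectin, and because chelators can extract pectin, you would have a persuasive reason to throw away good material. Although the chemist mills the powder and the pharmacologist splits the tube, you can leave your cells whole.

Clear cells at five minutes are normal after stirring. That timing works for vortexed trichomes, while stirred ones need about an hour. We recommend mixing 20 µL of washed suspension with 20 µL of 0.02% dye and allowing at least an hour in darkness. Bring an aliquot stained with Ruthenium Red as well. If it is red while the first stays pale, pectin is present and the staining conditions need adjusting. If both are weak, confirm depletion chemically before rejecting the batch.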